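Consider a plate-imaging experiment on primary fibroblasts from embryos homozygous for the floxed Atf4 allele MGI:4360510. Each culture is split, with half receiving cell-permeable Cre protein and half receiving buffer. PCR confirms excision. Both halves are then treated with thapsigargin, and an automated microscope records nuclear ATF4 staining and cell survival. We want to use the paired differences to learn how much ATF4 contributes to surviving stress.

Both halves of each culture carry the insertion, so their difference cannot reveal what the insertion has already removed. Let W be induced wild-type expression, r the fraction retained by the uncut allele, e the fraction excised, and B the background.

Buffer wells read F = B + rW, and Cre wells read C = B + r(1 − e)W. Therefore F − C = erW. When r is zero, even perfect excision changes nothing, and ATF4 looks irrelevant to survival.

To isolate r, add induced cultures from wild-type littermates, which read T = B + W. Using mean intensity per nucleus at identical settings,

r = (F − B)/(T − B).

T must clearly exceed B, and PERK phosphorylation should confirm the stress. Judge r against variation among wild-type embryos.

Expect roughly zero for MGI:4360510, whose cassette reportedly disrupts the exon 1 splice donor. Protein evidence is limited to ganglia from one colony, so measure r in your fibroblasts and sequence the insertion junctions. Pairing is sound if r is near one, the cells behave normally and Cre removes the staining. Intermediate values require wild types in every experiment. At zero, analyze the cells as constitutive knockouts against wild type.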